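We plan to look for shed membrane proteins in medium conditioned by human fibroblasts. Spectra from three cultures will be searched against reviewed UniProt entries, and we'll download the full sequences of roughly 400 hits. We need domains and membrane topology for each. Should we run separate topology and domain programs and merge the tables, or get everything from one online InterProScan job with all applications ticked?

Reply: The choice turns on where your sequences come from: each will be a perfect copy of a public record. Large services often save effort by looking such queries up. If the saved record covers fewer analyses than the menu offers, you can request a test, receive no hit, and never learn that it wasn't performed.

Here the records are UniProt entries and the vulnerable test is helix prediction. The error would run in one direction, making shed receptors look like ordinary soluble proteins, so you would discard the very candidates you want.

The InterProScan website could behave this way around 2013. Exact UniProt matches received normal domains but no transmembrane segments, which reappeared when one residue was changed. The omission was put down to licensing, and lookup of stored matches is the likely mechanism. I can't say whether your version shares it, but ticking every box doesn't prove that every program ran.

Take the first route. Run TMHMM and SignalP directly on the downloaded sequences, use InterProScan for domains, and join the tables by accession. Compare any N-terminal helix with the SignalP call before counting it as an anchor, and classify a hit as predicted soluble only when its complete sequence has an explicit TMHMM result showing no anchor.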